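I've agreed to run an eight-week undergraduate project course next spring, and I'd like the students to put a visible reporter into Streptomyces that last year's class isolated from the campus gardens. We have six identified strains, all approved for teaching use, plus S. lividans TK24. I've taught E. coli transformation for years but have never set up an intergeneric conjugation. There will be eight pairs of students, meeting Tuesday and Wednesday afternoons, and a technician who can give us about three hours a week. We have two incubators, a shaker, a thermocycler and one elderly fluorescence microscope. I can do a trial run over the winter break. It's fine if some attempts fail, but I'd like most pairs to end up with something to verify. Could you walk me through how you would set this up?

I'd use an integrating, apramycin-selectable ermE*p-gusA vector in ET12567/pUZ8002. X-Gluc turns positives blue, avoiding autofluorescence problems.

1. Over winter, test all seven strains for apramycin sensitivity, background color and conjugation, and freeze spores. Mate on both soy mannitol and casein starch agar, since an isolate may give exconjugants on only one. If yields are low, try the donor S17-1, which can work better with isolates that accept methylated DNA. Give each pair TK24 plus a promising isolate.
2. Practice streaking in week one. Your technician prepares plates and donors.
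3. On the second Tuesday, mix washed donor (OD600 0.5) with 10⁸ heat-shocked spores (50°C, ten minutes). Incubate at 30°C on each strain's better agar with 10 mM MgCl₂, including no-donor controls.
4. On Wednesday, about 20 hours later, overlay with 1 mL containing 1 mg apramycin and 0.5 mg nalidixic acid.
5. Purify on both antibiotics without added magnesium in weeks three and four, including late or shiny, nonsporulating colonies, which may be real exconjugants. Stain and run PCR in five and six.

Reserve the last fortnight for catching up, with winter exconjugants as backups.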